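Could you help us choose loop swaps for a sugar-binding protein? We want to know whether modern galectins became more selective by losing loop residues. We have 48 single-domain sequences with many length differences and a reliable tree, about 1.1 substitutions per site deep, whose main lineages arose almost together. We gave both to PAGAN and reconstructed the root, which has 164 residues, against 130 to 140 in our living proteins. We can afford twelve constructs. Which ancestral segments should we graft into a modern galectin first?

Most people would start with the longest extra loops, but those loops may never have existed. When an aligner spreads homologous residues across separate columns, reconstruction can turn them into additional ancestral sequence. Your pipeline is also vulnerable because, in old, indel-rich radiations, a correct guide tree can worsen PAGAN's root while improving younger nodes.

Establish the loops before designing constructs.

1. Realign using MAFFT L-INS-i (`--localpair --maxiterate 1000`), usually a better route to the deepest ancestor.
2. Align separately with PRANK, supplying your tree, which helps PRANK even at the root.
3. From each untrimmed alignment, compute the marginal root on your reliable tree, using likelihood to infer indels.
4. Compare both roots with the 164-residue version. Spend your constructs on segments that both new roots contain, and regard the rest as doubtful.

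If the extensions vanish, the reconstruction no longer supports your loop-loss idea. These aligner preferences are grounded only in simulation, so consider evolving test sequences on your tree to see whether each pipeline lengthens a known root.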